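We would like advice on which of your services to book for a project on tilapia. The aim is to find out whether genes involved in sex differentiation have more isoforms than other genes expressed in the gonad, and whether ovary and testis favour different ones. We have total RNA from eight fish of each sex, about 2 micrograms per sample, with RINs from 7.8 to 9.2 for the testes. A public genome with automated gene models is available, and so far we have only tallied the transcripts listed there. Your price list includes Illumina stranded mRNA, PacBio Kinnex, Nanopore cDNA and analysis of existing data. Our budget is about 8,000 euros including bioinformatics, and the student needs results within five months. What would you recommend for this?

We recommend PacBio Kinnex with bioinformatics, because accurate full-length reads identify isoforms directly. Your current tallies partly reflect the evidence available to the annotation pipeline, so they cannot settle either question. Automated annotations may also limit the transcripts kept per gene, which could hide a difference between your groups. If the genome-wide tallies stop abruptly at a low or round number, read it as "that many or more" and check those genes in the long reads.

1. Send ovary traces first, as you quote RINs only for testes. Abundant 5S RNA and tRNA in immature fish ovaries can make RINs misleading, so look for sharp 18S and 28S peaks.
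2. Choose six fish per sex, matched for stage within each sex, and barcode them individually. Each needs about 300 ng of RNA.
3. Aim for 5 million reads per fish, roughly one or two Revio cells in total. Request a quote reserving about 2,000 euros for analysis, and drop to four per sex if necessary.
4. Build and filter transcripts with IsoQuant and SQANTI3. Compare your predefined gene list with genes matched for expression, length and exon number, since all three affect isoform counts.
5. Test ovary versus testis usage with DRIMSeq, then confirm key switches by RT-PCR, including the unsequenced fish.

Plan on two months for sequencing and two for analysis, confirming turnaround when booking.

Nanopore cDNA is the fallback if Kinnex exceeds your budget, though splice boundaries need more checking. Any spare money is best spent on Illumina for all sixteen fish, at 30 million read pairs each, to strengthen the usage comparison.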